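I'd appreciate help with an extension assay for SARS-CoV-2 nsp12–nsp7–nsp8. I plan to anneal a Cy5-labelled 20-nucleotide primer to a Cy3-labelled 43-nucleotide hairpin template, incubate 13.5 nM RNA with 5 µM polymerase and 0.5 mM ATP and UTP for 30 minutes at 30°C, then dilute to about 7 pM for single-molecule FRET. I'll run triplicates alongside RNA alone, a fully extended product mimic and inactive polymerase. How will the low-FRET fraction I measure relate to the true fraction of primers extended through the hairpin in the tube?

The folded hairpin holds Cy3 near Cy5. Extension through it makes a stiff duplex that separates the dyes, so each molecule reports its state as high or low FRET. This assumes that the stretch to be copied needs only ATP and UTP.

Could dilution change the proportions? It would if the strands separated, but a 20-base-pair RNA duplex dissociates far too slowly in ordinary salt-containing buffer, and the product is more stable still. The roughly 2,000-fold dilution also drops the nucleotides to about 0.25 µM and the enzyme to about 2.6 nM, largely halting the reaction. Your inactive polymerase control covers any opening caused by binding alone.

The low-FRET fraction should therefore closely track the true extended fraction. As usual, count molecules with an active Cy5, so that donor-only species are excluded. Then use your controls to set the scale: the extended fraction is (sample − RNA alone)/(mimic − RNA alone), using each one's low-FRET fraction. Counting about a thousand molecules per replicate gives a sampling error of roughly two percentage points.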